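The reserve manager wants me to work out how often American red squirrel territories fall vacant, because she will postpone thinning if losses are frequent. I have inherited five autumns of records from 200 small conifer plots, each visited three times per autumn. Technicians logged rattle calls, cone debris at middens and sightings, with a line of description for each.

A vacancy rate depends on getting two successive states right. If last year's debris is judged fresh on an empty plot and dismissed the following autumn, I will record a loss that never happened in that interval. Pooling everything as presence tends to exaggerate both occupancy and turnover, and separating signs without allowing errors will hardly help.

First, I will build binary records by sign, plot and visit, scoring old debris and calls not clearly inside as zero.

Second comes the step everything rests on, which is grading each detection by fixed rules. A confident sighting is unambiguous, as is debris seen falling from a feeding squirrel within the plot. Debris that merely looks new is ambiguous. So is an unseen caller, which could be next door.

Third, each plot gets one state per autumn, z ~ Bernoulli(ψ), with logit(ψ) depending on habitat. Each sign follows y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true rate p_s and false rate f_s. Unambiguous records have f = 0, forcing z = 1 and giving the model a way to separate the rates.

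Fourth, I will put sparse logistic regressions on each p and f, perhaps using date for calls.

Fifth, I will fit by MCMC, run posterior predictive checks sign by sign, and report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s). Within each posterior draw, the fraction of occupied plots that are empty the next autumn gives the manager's loss rate.

Sixth, I will recompute that rate with f fixed at zero, with pooled signs and with stricter confirmations.

I am assuming that signs are independent given occupancy and that confirmations are never wrong, so one feeding squirrel must enter only once. If confirmations are few, I will simplify and try other priors. Without known true occupancy, the refits only show whether her decision depends on my assumptions.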